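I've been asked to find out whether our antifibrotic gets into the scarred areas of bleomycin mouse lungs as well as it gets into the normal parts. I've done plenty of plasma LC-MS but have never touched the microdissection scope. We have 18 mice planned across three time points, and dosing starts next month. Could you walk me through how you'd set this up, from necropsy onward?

I'd microdissect scarred and spared regions from unstained frozen sections and compare them within each mouse. Book scope training now and rehearse on two or three spare dosed bleomycin mice.

1. Use six mice per time point, once fibrosis is established, usually days 14 to 21. Take plasma and exsanguinate, skipping lavage and perfusion, which remove drug.
2. Freeze the left lung uninflated over dry ice and store at -80 °C. From the right lobes, trim and weigh visibly scarred and spared pieces for separate homogenates.
3. Mount with minimal OCT and cut 15 to 20 µm sections at about -20 °C onto PEN membrane slides. Dry quickly and store desiccated and frozen.
4. Stain neighboring sections with trichrome as maps. Staining the assay sections would leach drug.
5. Warm slides while sealed, then promptly pool roughly 1 to 3 mm² per region, avoiding large airways and vessels. Record areas and confirm capture.
6. Sonicate in 50 µL of 80% acetonitrile with internal standard. Calibrate in blank lung extract.
7. Check each region against its matching homogenate, since scar and normal sections may lose different fractions of drug, which calibrators won't reveal. If they disagree, divide by that tissue's average section to homogenate ratio. Without a recovery check for both, report their ranking as unresolved.

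The other trap is air: scar holds more tissue per area, which falsely favors it. Multiply area by thickness and the tissue fraction from your map. One mm² of solid tissue at 20 µm is about 20 µg.

If collapsed lung is unreadable, try gentle air inflation. If lesions are too small to collect, consider MALDI imaging.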